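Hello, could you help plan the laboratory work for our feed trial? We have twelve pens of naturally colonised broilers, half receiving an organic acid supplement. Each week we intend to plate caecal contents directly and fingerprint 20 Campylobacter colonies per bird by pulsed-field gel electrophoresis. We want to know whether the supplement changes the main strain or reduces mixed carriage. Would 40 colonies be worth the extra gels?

Spend that money on deep porA amplicon sequencing. Your gels inherit whatever selection occurs at picking, so forty identical fingerprints could come from a minority type while other plentiful types grow beside it. You could therefore miss a real dietary effect.

1. Homogenise each sample, then freeze some and plate some. Save a few isolates and wash off all remaining growth, merged areas included.
2. Prepare DNA from the wash and the bead-beaten frozen material, starting with a tenfold dilution.
3. Sequence triplicate high-fidelity PCRs of the short variable region, with blanks and a defined mixture.
4. Identify exact variants, filter artefacts, confirm saturation and standardise depth.
5. Compare diets using direct-read proportions, with pen as the experimental unit. Use the washes to establish which types grew.

Keep some gels, because one porA type can cover several strains. Picking bias has been examined in few settings, so use the first week to compare your isolates' porA types with both read profiles. The defined mixture will show whether PCR skews your proportions.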